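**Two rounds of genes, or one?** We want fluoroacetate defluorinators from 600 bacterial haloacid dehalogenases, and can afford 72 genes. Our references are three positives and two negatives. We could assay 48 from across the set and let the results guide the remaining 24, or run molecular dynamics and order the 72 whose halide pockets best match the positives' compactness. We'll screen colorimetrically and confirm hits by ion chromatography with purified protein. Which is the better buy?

**Best answer:** False colour changes are the usual objection to such screens, but your confirmation step will catch them. It can't recover anything that you never ordered, and the single-round plan entrusts that decision to one descriptor learned from five proteins. A boundary fitted to so few points tends to look much sharper than it is, all the more when it describes only a corner of the machinery responsible.

You would be eliminating 528 enzymes on pocket size. Worse, any hits would necessarily have compact pockets, so the screen would appear to confirm the rule while hiding every exception.

Across this family, defluorinators aren't reliably tighter in simulation than nondefluorinators, and they have no clade of their own. Substrate choice depends in part on sequence beyond the active site, the C-terminus in particular. Learning from complete sequences of assayed enzymes has better support, though few of its predictions have yet been tried at the bench. It needs more labels than you have, so buy two rounds.

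Draw the first 48 from different sequence clusters, and test both fluoroacetate and chloroacetate so that dead protein isn't labelled as dechlorination-only. Add any published labels, build a structure-aware alignment that keeps both termini, and train a 1,000-tree random forest on the variable columns. Evaluate it with repeated stratified 80/20 splits and with whole clusters withheld, against a nearest-homolog baseline. If neither is useful, keep sampling broadly. If the forest works, spend about 20 remaining slots on diverse high scorers and four on lower scores.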